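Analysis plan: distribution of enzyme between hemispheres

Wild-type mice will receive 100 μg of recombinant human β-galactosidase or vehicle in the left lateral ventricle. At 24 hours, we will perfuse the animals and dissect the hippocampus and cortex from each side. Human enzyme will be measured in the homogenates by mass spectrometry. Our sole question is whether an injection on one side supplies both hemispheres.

Collection time. A one-day harvest can mislead when the goal is X-gal staining of hippocampal neurons in GLB1 knockouts. After one such dose, those neurons stain at 48 hours and not at 24, at least as assessed by eye. Our endpoint is the presence of human protein in dissected wild-type tissue. Enzyme spreads through both hemispheres within a day and is detectable by mass spectrometry, so 24 hours suits this question.

The analysis will proceed as follows.

1. Keep left and right samples separate, using clean tools for each so that dissection does not transfer enzyme across sides.
2. Digest equal amounts of total protein, and add the same amount of isotope-labeled peptide standards to every sample.
3. Quantify peptides that distinguish human β-galactosidase from the mouse protein, because these animals make their own enzyme.
4. Establish background with vehicle-treated tissue. Set detection and quantification limits using purified enzyme spiked into that tissue.
5. Randomize the run order and insert blanks to check for carryover. Rerun any affected samples.
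6. Report enzyme per milligram of total protein for each region, side and animal, flagging values below the limits.
7. Where both sides are quantifiable, divide the right-side value by the left-side value for each region within each mouse. Summarize these ratios with confidence intervals, treating the mouse as the experimental unit.

Interpretation. Signal above background and the detection limit on both sides will count as bilateral spread, even if the amounts differ. If a dosed mouse has no signal on either side while the spiked controls perform properly, we will check the injection placement and enzyme stock. Conclusions will be stated for tissue regions, since homogenates do not identify the cells containing enzyme.

We will collect all animals at 24 hours as proposed.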